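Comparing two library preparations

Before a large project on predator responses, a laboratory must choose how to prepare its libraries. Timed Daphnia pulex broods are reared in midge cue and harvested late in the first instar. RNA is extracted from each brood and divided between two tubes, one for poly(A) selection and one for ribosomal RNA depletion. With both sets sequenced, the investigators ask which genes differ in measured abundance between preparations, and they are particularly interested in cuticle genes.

The decisive detail is that both libraries in each pair come from one RNA extract. Whatever point in the molt cycle a brood had reached, it is represented identically on both sides of the comparison.

Late-instar sampling does call for care when different broods receive different treatments. Broods of one age can then belong to different molt sub-stages, and a surplus of slow broods in one group creates false differences. In that design, one reads phase from the premolt markers kkv and nvd1, compares within sub-stages, and adjusts for what remains. A preparation applied to half of an extract cannot become associated with phase in this way.

The standard paired analysis is therefore correct. Filter out weakly expressed genes, normalize the counts, and fit `~ brood + preparation`. Test the preparation coefficient and control the false discovery rate. The brood term absorbs baseline biological differences among extracts, including developmental ones, so a phase score would be redundant. Retain all pairs of good technical quality, and interpret cuticle genes just as you would any others.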